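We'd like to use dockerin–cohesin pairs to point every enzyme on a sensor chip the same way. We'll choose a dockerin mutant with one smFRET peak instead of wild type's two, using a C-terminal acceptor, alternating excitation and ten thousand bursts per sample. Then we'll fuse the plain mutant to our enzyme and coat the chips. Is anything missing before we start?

People will warn you about dark acceptors, but alternating excitation lets you filter those out.

My concern is that something present during screening is absent from the product. Extra bulk can weaken a contact without obvious harm until another change is added. In nematodes, tagged LIN-28 protein supports normal development, yet is weakened enough to conceal the effects of mutations that raise its level.

Your dye can distort a mutation's effect the other way. Even at a terminus it can destabilise one orientation, letting a weak mutation erase a peak that labelled wild type retains. On the chip, most enzymes could then face the way you thought you had blocked.

Before coating, compare your chosen mutant with and without dye by an independent method, such as single-molecule force spectroscopy if the orientations differ mechanically. Tether at defined sites, require marker-domain unfolding from both partners, and read orientation from the full trace. More bursts won't substitute for this. Go ahead only if the unwanted orientation is rare enough in the dye-free mutant.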